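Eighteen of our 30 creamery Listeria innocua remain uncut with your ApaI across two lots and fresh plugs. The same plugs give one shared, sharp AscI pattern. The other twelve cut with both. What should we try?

I'd stop repeating ApaI and type those eighteen by AscI, because some L. innocua clones consistently give no ApaI pattern. Sharp AscI patterns show the plugs are digestible, and the other twelve show the ApaI works, so more enzyme or another lot is unlikely to help. Methylation at ApaI sites is a plausible but unproven cause.

Cluster all 30 on AscI and report the eighteen as a shared AscI type, "ApaI non-typeable", without counting the uncut lanes as a matching pattern. Check that your software keeps them, since requiring both profiles would drop your commonest type and could hide persistence.

- If the twelve weren't run alongside them, digest a resistant slice and a susceptible slice in the same tube, then run them in separate lanes. If only the susceptible one cuts, the block is in the DNA. If neither does, check the reaction, rewash the resistant plugs in TE and repeat.
- Shared failure doesn't prove identity, so for firm relatedness, sequence a few from different sites and dates. Nanopore or PacBio data can also show any methylation.
- If you want a second pattern, try SmaI on two or three resistant isolates and a control, using about 20 to 40 U per slice at 25 °C for four hours. It gives many smaller fragments, so shorten the switch times. NotI is another option, with fewer bands. Either could also be blocked, so pilot first.

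Map where and when the eighteen turned up, too. Recurrence over, say, six months suggests a resident strain or repeated reintroduction, though note that the match rests on one enzyme. A niche that supports L. innocua could support L. monocytogenes.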